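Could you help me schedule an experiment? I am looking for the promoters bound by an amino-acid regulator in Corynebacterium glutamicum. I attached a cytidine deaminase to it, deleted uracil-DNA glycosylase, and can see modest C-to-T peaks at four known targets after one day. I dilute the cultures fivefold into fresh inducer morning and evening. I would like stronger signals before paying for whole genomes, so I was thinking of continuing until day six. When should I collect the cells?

Most people would simply induce for longer, but day six could give you less signal. Editing can peak near one day and then fall across targets despite gentle passaging, probably because edited cells get outgrown.

Keep your dilution schedule and freeze pellets every 12 hours for three days, continuing if editing is still rising. Sanger-sequence your four promoters, plot each one's most edited base, and submit the pellets from the overall peak. The timing in Corynebacterium is uncertain, so measure it. If you cannot, collect at 24 hours.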